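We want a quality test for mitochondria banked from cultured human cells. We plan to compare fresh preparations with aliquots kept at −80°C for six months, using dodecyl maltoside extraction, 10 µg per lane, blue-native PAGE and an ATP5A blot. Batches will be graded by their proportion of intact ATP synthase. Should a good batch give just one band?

Your test for damage includes a treatment that the specimen has to withstand. Whenever that is so, the weakest attachments may fail during the test, and the loss gets blamed on the starting material. Plant microscopists meet this with ARP2/3, an actin-organising complex that washes out of leaf cells during staining, probably because ordinary fixation anchors it poorly. Cells that contain it can look empty.

In your assay, the attachment at risk holds F1 to Fo, and the Coomassie that makes the gel blue can sever it. Even a good batch may therefore show F1 near 390 kDa beneath the holoenzyme near 610 kDa. Only some samples are affected, and the evidence is qualitative, so you can't subtract a standard background. You might discard sound mitochondria or wrongly blame the freezer.

Grade batches by high-resolution clear-native PAGE instead. Keep Coomassie out of the loading mix, and use a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% deoxycholate and 0.02% dodecyl maltoside, near pH 7.0. A gentler extraction followed by a blue gel is no substitute, because the dye remains. Set your baseline on the clear gel with fresh, healthy material, which should give little or no free F1.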